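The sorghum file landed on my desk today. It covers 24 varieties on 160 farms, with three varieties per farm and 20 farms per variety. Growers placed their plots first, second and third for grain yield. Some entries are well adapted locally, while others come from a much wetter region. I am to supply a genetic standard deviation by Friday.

Each placing arises from a variety's genetic value plus plot noise. Close varieties swap places often and distant ones rarely, so upsets are my only evidence of distance. A badly adapted sorghum that nearly always finishes third could be far behind or very far behind.

That matters when I fit Thurstonian means, calculate their quasi-variances q and estimate genetic variance by REML with weights 1/q. The outstanding and hopeless entries become almost weightless, pulling the standard deviation down while the order still looks sensible.

My 20 farms per variety fall short of the 30 or so that generally do when the ratio of genetic to residual standard deviation is below two. Above two, even 100 might not do.

Before Friday I will graph q against the means, list invariable winners and losers, and leave them in. Those farm counts come from idealized simulations, so I will also generate ranks for our allocation at my estimated spread and several larger ones, then refit. If estimates fall short or fits fail, I will deliver the order and request more farms.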